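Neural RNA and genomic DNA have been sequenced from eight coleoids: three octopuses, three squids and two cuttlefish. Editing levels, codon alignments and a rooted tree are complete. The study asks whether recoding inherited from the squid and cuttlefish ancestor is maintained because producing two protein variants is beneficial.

No site will be excluded for restoring an ancestral residue, as former tolerance of G fits both benefit and compensation.

For each descendant, ancestral editing will require two other edited species, including a squid or cuttlefish, with levels averaged. Conservation filters will ignore that descendant.

Our null gives every site a preference for A or G. Recoding and synonymous counts are N and S above 10% editing, and Nw and Sw below 5%. Provided weak sites prefer A and purging does not weaken with editing level, at least NG = N − S × Nw/Sw prefer G.

Minimum expected substitutions are (N − NG) × RN + NG × RS, using nonsynonymous and synonymous A-to-G rates at comparably retained adenosines. Simulations will draw rates normally with binomial variance, and the A-preferring class size and substitutions from Poisson distributions. The lower tail gives P for the sites collectively. Overlapping paths are not independent.

Laboratories have reached opposing conclusions, so we will change species, calling rule, tree and thresholds singly, and recompute backgrounds within edited genes, over 200 bases from recoding sites.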